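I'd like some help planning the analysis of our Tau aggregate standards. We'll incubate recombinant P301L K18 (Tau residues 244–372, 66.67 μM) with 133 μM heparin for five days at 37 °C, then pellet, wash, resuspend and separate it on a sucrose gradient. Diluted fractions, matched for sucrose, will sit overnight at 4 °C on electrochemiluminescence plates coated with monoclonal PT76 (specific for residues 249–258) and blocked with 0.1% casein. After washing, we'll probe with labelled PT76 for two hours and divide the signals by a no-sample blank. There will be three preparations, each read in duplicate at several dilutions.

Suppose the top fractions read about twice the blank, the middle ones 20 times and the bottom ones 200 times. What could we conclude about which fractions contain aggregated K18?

Using PT76 for both capture and detection requires a particle with at least two accessible epitopes. Monomeric K18 has one copy of residues 249–258, which capture occupies. Monomer could register by sticking directly to the plate, but pelleting and washing remove most of it, and casein limits adsorption. Such background, or a few disulphide-linked dimers, might explain twice the blank, but hardly 20 or 200 times in fractions that free monomer barely reaches.

Heparin binds lysine-rich Tau and could conceivably bridge monomers or obscure the epitope. However, most free heparin leaves with the supernatant, small soluble complexes would stay near the top, and the epitope lies outside the main ordered core of heparin-induced fibrils. Sucrose is matched, so its effect on capture cannot create the trend.

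Dilution and the cold overnight incubation might dissociate fragile oligomers. Five-day fibrils should largely persist, and any loss would lower the signal, so this matters mainly for interpreting the weak top fractions.

The middle and bottom fractions can therefore be taken to contain aggregated K18, with the strongest signal in the fastest-sedimenting material. The top fractions contain little detectable aggregate, and a matched monomer control would show whether their twofold signal is more than background. The ratios are not relative masses, since particle size affects both capture and the number of labelled antibodies bound, but that does not alter which fractions are clearly positive.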